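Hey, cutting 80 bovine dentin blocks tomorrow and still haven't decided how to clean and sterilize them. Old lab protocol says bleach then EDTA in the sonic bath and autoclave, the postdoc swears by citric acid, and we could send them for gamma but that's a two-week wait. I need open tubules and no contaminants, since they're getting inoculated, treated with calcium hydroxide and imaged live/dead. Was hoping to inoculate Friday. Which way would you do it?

I'd use EDTA and the autoclave, which gets you to Friday, and skip the bleach. Especially with EDTA, it erodes dentin, which can then stain red without any bacteria and mimic killing. Rinsing or thiosulfate won't undo that. Autoclaving alters collagen somewhat, but is fine for comparing calcium hydroxide killing.

- Finish all cutting and polishing first, keeping the blocks wet, since later grinding creates a new smear layer.
- Sonicate in 17% EDTA for about 4 minutes, adjusting to the shortest time that opens the tubules. Work in small batches so every surface is exposed.
- Wash in several changes of distilled water, ideally overnight, because residues inhibit colonization.
- Autoclave submerged in water at 121 °C for 20 minutes.
- Incubate in sterile BHI at 37 °C for 24 to 48 hours and use only blocks whose broth stays clear. Separate tubes or wells stop one contaminant from costing you the batch.

Your postdoc's citric acid also works, and 6% for 4 minutes can replace the EDTA, though overexposure erodes dentin. Gamma is worth the wait mainly if you're studying collagen or mechanical properties.

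Cut a few spares and mark the face you won't inoculate. Use one to check tubule opening by SEM if available, and stain others uninoculated, with and without calcium hydroxide, to see the background, since how much dye dentin holds is hard to predict. Start your overnight culture on Thursday.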